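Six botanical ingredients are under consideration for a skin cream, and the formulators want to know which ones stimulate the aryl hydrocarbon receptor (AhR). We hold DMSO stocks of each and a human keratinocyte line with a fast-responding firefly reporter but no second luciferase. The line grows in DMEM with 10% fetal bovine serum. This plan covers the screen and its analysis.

We will first select the exposure fluid. Simply adding stocks to medium risks false negatives, since DMEM can itself induce an AhR reporter a few hundredfold relative to phosphate-buffered saline (PBS). Shielding it from light does not prevent this, and fetal serum offsets an unpredictable amount. That knowledge comes from carcinoma cells, so we will measure keratinocyte vehicle signals in medium, PBS and undiluted adult human serum on three days, with and without the antagonist CH-223191 at 10 µM.

Provided PBS and human serum give quiet baselines largely unaffected by antagonist, screening will use both. Cells will be rinsed the day after seeding and treated for four hours at 37°C, with 0.1% DMSO throughout. The PBS will lack calcium and magnesium. Ingredient dilutions, vehicle and a positive control will each occupy three wells with antagonist and three without.

We will exclude doses that detach cells or reduce viability in parallel wells, then divide luminescence by the corresponding fluid's vehicle mean. Fluids will never be pooled, because ingredients may swap places between them. CYP1A1 mRNA will provide confirmation.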